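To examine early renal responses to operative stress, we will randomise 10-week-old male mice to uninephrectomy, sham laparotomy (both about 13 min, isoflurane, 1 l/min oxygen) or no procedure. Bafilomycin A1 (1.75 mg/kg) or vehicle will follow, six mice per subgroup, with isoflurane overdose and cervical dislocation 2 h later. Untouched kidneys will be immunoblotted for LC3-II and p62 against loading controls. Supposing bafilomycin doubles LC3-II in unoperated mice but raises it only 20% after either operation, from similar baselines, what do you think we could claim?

Bafilomycin blocks lysosomal degradation, so the extra LC3-II that accumulates over vehicle estimates autophagic flux during the two hours. Taking the similar baselines as 1, the increment is 1.0 in unoperated mice and 0.2 after either operation, or roughly a fifth as much. Similar baselines are compatible with this, because formation and clearance of autophagosomes can slow together. The appropriate statistical test is the procedure-by-bafilomycin interaction, and with six mice per subgroup the size of the reduction will be approximate. A smaller bafilomycin-induced rise in p62 would support the interpretation, although p62 may change little in two hours.

Only the operated mice receive isoflurane and oxygen before the measurement period, so could these account for the difference? The exposure lasts about 13 minutes, the excess oxygen is gone within minutes, and isoflurane is largely exhaled early in recovery. Nearly all of the accumulation period therefore falls after the exposure, while tissue injury and its hormonal response persist. An anaesthetic effect would need to be both strong and lasting to remove most of the two-hour increment. Some contribution is possible, but anaesthesia is part of the operative stress you set out to study, so this would not overturn a claim about undergoing an operation. The terminal overdose is brief and common to all groups.

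The most informative comparison is between the two operations. Sham laparotomy produces the same blunting as uninephrectomy, so loss of a kidney is not needed to explain it. A study using only sham controls would have missed the response altogether.

Provided the interaction holds statistically, you could claim that a brief abdominal operation under isoflurane markedly suppresses renal autophagic flux, measured as LC3-II turnover, over the following two hours in young male mice, with no detectable additional effect of uninephrectomy.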